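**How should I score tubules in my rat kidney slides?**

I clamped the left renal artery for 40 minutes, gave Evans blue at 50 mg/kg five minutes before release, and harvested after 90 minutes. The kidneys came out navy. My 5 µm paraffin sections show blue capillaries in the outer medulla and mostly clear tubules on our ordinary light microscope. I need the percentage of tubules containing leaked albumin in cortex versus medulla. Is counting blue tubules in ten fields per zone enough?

**Best answer**

That count could come out near zero however many fields you examine. Leaked dye can color a whole kidney navy yet be undetectable in a thin brightfield section. The reason is unsettled and the evidence is only qualitative, but you can check by staining the next section for albumin itself.

After retrieval and peroxidase quenching, try rabbit monoclonal anti-albumin at 1:1000 in 10% goat serum overnight at 4 °C. Follow with peroxidase-linked secondary at 1:400 for 50 minutes, diaminobenzidine (DAB) for five minutes and hematoxylin for one minute. Titrate until nonischemic kidney shows only faint vessels and small tubular droplets. Include injured sections with no primary and with DAB alone, since trapped red cells and heme casts can turn brown without antibody.

Now calculate your percentages from tubules with brown lumens or diffuse cytoplasmic staining, ignoring the droplets. Score the corticomedullary boundary separately, as it may be almost entirely positive.

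Your blue capillaries hold blood that arrived during reperfusion. If they are distended and packed with blue cells, suspect trapping.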